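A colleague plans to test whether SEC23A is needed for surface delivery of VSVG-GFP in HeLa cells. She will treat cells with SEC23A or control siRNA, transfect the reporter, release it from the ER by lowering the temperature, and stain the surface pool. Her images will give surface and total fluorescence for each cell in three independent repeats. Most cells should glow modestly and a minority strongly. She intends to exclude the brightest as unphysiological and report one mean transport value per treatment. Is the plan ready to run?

The cells she means to exclude are the ones with the clearest defect. In this system, SEC23A knockdown cuts transport by nearly a third in high expressers and about a tenth in the rest, although these rough sizes rest on little evidence. Simply putting the bright cells back is not enough, because the modest majority would dominate her mean.

She should keep every healthy, cargo-positive cell, including any without surface signal, and confirm that neither detector nor staining is saturated. Each cell's transport is its surface signal divided by its total GFP, both corrected for background.

Before comparing treatments, she should choose GFP bins from her own distribution and apply the same boundaries throughout. She can then compare knockdown with control inside each bin across repeats, checking that expression is similar and that the conclusion survives moving the boundaries. If bright cells are scarce, she needs more fields.

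A defect in bright cells would not establish one at natural cargo levels. I would approve the experiment with the exclusion removed and the results reported by expression range.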